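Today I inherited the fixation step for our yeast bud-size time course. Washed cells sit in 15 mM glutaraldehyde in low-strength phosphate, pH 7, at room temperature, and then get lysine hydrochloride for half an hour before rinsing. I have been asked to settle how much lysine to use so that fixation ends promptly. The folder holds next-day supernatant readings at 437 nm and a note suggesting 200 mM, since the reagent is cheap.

Above all, I need early time courses at several doses. Next-day color tells me how far the reaction went, and a slow mixture can get just as far. More lysine hydrochloride also means more salt, which may hold the reaction back. I should expect the quickest yellowing somewhere near 50 mM, and 200 mM could be slower than 20 mM.

I'll leave out the yeast, since cells scatter light, and set up replicate tubes of fixative with 20, 50, 100, 150 and 200 mM, keeping the pH at 7. Tubes with 50 mM and 150 mM NaCl will tell me whether salt alone pulls the curve toward the top dose.

I'll take blanked readings at five-minute intervals through the half hour, then after one hour and one day. My measure is X(t) = A(t)/A∞, with one A∞ taken from the plateau common to the high doses. The largest X at 30 minutes wins.

That 50 mM guess has thin support, and yellowing only stands in for aldehyde capture. I'll check that rinsed cells keep their shape and measure leftover aldehyde separately.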